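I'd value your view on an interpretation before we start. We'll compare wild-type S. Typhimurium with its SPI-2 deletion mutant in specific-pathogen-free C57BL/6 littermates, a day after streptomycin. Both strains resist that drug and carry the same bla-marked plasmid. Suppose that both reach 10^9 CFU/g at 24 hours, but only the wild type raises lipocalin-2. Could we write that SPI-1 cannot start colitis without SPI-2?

You would be drawing a general requirement from a single way of preparing the host. A treatment that removes competitors also determines which ones stay, and an organism that provokes nothing among one set of survivors may provoke plenty among another. Matching loads show that both strains grew, but say nothing about whether that setting lets each cause disease.

Your setting is the flora left by streptomycin, and it can be especially unfavourable to early inflammation by the mutant. Wild-type Salmonella depends less on the choice of drug by 24 hours, so your positive control could look fine. The difference would be real under those conditions, but your sentence would overstate the need for SPI-2.

In fact, SPI-2 mutants that colonize densely and barely inflame after streptomycin can cause strong day-one colitis after ampicillin, with lipocalin-2 around 100-fold higher. We don't know what triggers this, and your colony may show a different margin.

Verify that the plasmid makes both strains ampicillin-resistant, then run both in mice gavaged once with 20 mg ampicillin sodium salt in 50 µL sterile water. Infect 24 hours later with 5 × 10^7 CFU, having checked that lipocalin-2 is still low. Compare strains only within a pretreatment. If the mutant now drives lipocalin-2 well over 200 ng/g and histology agrees, report that its early defect depends on the antibiotic used.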